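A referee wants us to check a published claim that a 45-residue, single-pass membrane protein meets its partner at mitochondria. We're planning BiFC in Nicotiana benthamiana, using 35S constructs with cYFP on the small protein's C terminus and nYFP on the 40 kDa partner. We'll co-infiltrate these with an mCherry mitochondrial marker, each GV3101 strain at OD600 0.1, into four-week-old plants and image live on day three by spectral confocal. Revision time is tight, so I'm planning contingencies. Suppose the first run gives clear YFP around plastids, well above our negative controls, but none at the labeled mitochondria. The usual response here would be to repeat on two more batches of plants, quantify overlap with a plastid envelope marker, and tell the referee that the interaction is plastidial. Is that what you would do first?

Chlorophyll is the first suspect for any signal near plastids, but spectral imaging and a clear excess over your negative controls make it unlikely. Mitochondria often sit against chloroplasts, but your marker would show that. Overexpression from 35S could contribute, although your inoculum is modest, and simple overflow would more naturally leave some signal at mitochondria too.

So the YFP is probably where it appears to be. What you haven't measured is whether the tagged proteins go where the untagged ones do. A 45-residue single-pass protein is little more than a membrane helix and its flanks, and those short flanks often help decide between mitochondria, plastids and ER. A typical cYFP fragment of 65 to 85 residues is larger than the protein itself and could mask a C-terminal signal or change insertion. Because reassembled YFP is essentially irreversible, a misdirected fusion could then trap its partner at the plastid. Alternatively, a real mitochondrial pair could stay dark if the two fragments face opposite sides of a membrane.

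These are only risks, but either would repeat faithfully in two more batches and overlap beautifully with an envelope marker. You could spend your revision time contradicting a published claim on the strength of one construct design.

What experiment could show a mitochondrial interaction if this design were hiding one? Imaging the small protein alone with intact YFP would tell you where that fusion goes, but the referee is asking where two proteins meet, and the partner might influence the destination. The comparison has to include the pair.

You have made two choices about the small protein, namely which fragment it carries and at which end. The fragments differ in size and sequence, and the ends may face different sides of the membrane, so either choice could matter. I can't predict which arrangement preserves targeting, and clear fluorescence doesn't establish that yours does.

So I would not repeat first. Start cloning now for the reciprocal pairing, with nYFP on the small protein and cYFP on the partner, and for both pairings with the small protein tagged at its N terminus. Image all four arrangements side by side on day three, each against the mitochondrial marker and a plastid envelope marker in separate mixes. Keep each strain at OD600 0.1 or below, since excess protein could also alter the pattern. Then replicate and report every arrangement. If they disagree, tell the referee that location depends on tagging and that the plastid signal does not exclude mitochondria.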